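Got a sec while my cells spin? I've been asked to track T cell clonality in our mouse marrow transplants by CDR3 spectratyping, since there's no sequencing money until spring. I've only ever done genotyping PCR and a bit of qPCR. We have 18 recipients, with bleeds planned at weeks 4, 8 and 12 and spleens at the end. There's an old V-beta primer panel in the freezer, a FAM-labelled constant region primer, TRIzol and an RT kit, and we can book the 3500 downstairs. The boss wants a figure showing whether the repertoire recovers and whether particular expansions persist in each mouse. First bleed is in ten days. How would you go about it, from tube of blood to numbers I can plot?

I'd run one PCR per V-beta family against your FAM primer, and score each profile's distance from the donor repertoire. Use these ten days to test the panel on normal spleen, then on a practice bleed. Working primers give roughly eight peaks, 3 bp apart, in a bell shape. Check your strain before replacing failures, since some lack certain families.

Collect about 100 µl of blood into EDTA, lyse the red cells and freeze the pellet in 1 ml TRIzol at -80°C. Extract with glycogen carrier and reverse transcribe all the RNA, up to the kit's limit. Dilute the cDNA enough for duplicates across the panel. Start with 20 µl reactions, 0.5 µM primers and 35 cycles, annealing at 58 to 60°C, with a final 30 minutes at 72°C to reduce split peaks. Mix 1 µl product with 10 µl Hi-Di and 0.3 µl LIZ standard, denature for 3 minutes at 95°C, chill and run. If signal is weak, amplify with unlabelled constant primer first, then do a short FAM run-off.

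Export peak areas from GeneMapper and convert them to fractions within each family. Sum the absolute differences from the average of three to five healthy donors and halve it, giving 0 for normal and 1 for no overlap. Plot the mean across families against time for each mouse. For persistence, make a heatmap of each peak's excess over donor by week. A recurring peak only suggests a persistent clone, so bank spleen RNA for spring.

The main trap is week 4, when scarce T cells can produce random spikes that mimic expansions. Get a CD3 count if possible, run donor cells diluted to match, and believe only peaks found in both duplicates.

Price the runs now, because about 22 families across 72 samples is nearly 1,600 wells before duplicates. If that's too much, pool products with non-overlapping sizes, or run spleens first and follow their expanded families, plus a fixed subset, in the stored bleeds.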